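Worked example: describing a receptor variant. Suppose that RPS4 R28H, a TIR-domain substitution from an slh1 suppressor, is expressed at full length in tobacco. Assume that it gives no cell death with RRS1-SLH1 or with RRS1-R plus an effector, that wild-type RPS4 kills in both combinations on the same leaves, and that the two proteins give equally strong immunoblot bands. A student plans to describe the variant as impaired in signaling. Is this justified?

The description is justified. Extra care with TIR substitutions is needed when the full-length pair continues to kill. A38V and L101F illustrate that case: both come from suppressed plants and support death with RRS1, but abolish the death produced by the isolated domain. A candidate that looks active at full length must therefore be tested in residues 1–250 before it is set aside.

Here the full-length assay has already revealed the defect, as it does for most RPS4 suppressor alleles. Three checks complete the reasoning. First, the wild-type patches, scored at three days, show that the leaves and partner constructs work. Second, equal bands at two days exclude poor accumulation. Third, the mutant fails with both the autoactive partner and the effector trigger, so the loss is not peculiar to one mode of activation.

No fragment result could overturn this finding, because the conclusion concerns the intact receptor and rests on a direct test of it. The student should report that R28H accumulates normally and impairs RRS1-dependent cell death in tobacco, and move on to the next allele.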